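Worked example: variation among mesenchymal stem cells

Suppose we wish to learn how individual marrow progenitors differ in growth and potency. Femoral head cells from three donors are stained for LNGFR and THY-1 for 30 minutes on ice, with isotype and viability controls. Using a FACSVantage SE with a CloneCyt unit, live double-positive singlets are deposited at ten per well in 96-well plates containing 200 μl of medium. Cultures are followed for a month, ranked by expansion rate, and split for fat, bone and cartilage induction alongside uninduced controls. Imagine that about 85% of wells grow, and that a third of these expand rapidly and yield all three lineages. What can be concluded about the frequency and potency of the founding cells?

The important detail is ten cells per well, which means these cultures cannot be treated as clones. Singlet gating only ensures that the cells arrive individually, and an occasional sorter error is minor beside this deliberate pooling.

Frequency can still be estimated if cells grow independently. With 15% of wells negative, the founding probability p satisfies (1 − p)¹⁰ = 0.15, giving about 17%, or one cell in six. It follows that roughly 63% of growing wells had two or more founders.

That is enough to undermine the potency claim. A well could yield fat, bone and cartilage from one tripotent founder or from several restricted ones. Rapid expansion could likewise reflect extra founders, or one vigorous clone overtaking the others. The successful third of growing wells could even consist entirely of mixtures.

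We can conclude that about one sorted cell in six founds a culture and that the population collectively produces all three lineages. To measure individual growth and potency, deposit one cell per well, verify it microscopically, and differentiate each clone separately.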